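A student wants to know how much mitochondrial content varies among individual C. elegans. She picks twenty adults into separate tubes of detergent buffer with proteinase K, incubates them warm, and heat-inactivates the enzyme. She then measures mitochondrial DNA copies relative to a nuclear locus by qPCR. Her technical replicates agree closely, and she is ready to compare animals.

Question 1. When would this lysis be a poor choice?

It would be a poor choice for purifying intact RNA, which can degrade during the incubation while yield stays normal. Undigested worms should then be bead-milled.

Question 2. Does that concern apply to her measurements?

It does not, because both of her templates are DNA. Digestion releases DNA suitable for PCR, and broken transcripts do not alter its copy number.

Question 3. How should she proceed?

She should keep her lysates, check amplification efficiencies and blanks as usual, and compare the mitochondrial-to-nuclear ratios.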